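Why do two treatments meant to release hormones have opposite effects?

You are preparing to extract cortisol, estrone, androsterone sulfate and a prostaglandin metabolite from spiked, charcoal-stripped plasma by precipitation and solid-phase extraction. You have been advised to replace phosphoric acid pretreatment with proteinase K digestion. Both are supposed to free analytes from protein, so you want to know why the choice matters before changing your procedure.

**Effect.** In this preparation, phosphoric acid reduces recovery and a short digestion increases it.

**Cause.** The reason for the loss with acid is unknown. The digestion gain has a plausible explanation: plasma steroids are largely protein-bound, and cutting up those proteins may release material that would otherwise end up in the pellet. However, the accompanying calcium and warm shaking could be responsible instead of the enzyme. The complete step works under either explanation.

**Remedy.** Remove the acid addition. Once internal standards are mixed into 250 µL plasma, introduce 5 µL proteinase K (20 mg/mL) together with 5 µL of 0.25 M calcium chloride. Start with a 15-minute incubation at 37 °C and 2000 rpm. Follow with 125 µL of 0.1 M zinc sulfate and 250 µL cold methanol, then shake and centrifuge at 4 °C.

Excess methanol makes polar analytes harder to retain, so bring 375 µL of the supernatant to 600 µL with water and load it onto conditioned HLB at the resulting strength of about 25% methanol.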